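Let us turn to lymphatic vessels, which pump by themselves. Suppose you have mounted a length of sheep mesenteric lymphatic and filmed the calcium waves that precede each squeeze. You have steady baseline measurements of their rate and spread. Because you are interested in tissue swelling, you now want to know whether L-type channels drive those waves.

Give different vessels nicardipine, isradipine, the selective T-type blocker TTA-A2, or vehicle, raising doses tenfold from 1 nM to 10 µM. Why bother? In mouse renal pelvis, micromolar isradipine can wipe out visible waves that nicardipine barely touches. One drug might miss the less sensitive Cav1.3, while another might catch T-type channels too. Those remain hypotheses, and sheep may differ, so check. Look for both dihydropyridines to work below 1 µM before arguing for L-type dependence. If only isradipine works, claim only sensitivity to it, and let TTA-A2 test whether T-type channels contribute.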